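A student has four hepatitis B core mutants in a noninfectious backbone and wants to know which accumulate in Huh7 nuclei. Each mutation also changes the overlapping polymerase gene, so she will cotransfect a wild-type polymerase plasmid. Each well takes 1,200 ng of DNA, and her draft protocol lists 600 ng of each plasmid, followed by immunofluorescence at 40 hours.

Question 1. How should she divide the DNA, and why?

She should keep the polymerase-to-core mass ratio, r, below 1:5. Polymerase mass equals total DNA × r/(1 + r), making her ceiling 200 ng. A sensible split for every construct is 150 ng polymerase and 1,050 ng core. Equal masses risk making a nuclear mutant look ordinary, because extra polymerase tends to keep core cytoplasmic.

Question 2. Does staying under that ceiling guarantee an unbiased picture?

No. The limit reflects experience with one construct, and even small amounts may matter. She should test a mutant that accumulates in nuclei with 0, 40, 75 and 150 ng polymerase, fixing core at 1,050 ng and filling with empty vector. If nuclear staining declines with dose, she should choose the low end.

Question 3. Would nuclear staining prove that a mutation changed localization?

It would not, since wild type can be substantially nuclear at 40 hours. She needs her own wild-type baseline, matched for dose, fixation time and antibody, plus a Western blot showing comparable core levels.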